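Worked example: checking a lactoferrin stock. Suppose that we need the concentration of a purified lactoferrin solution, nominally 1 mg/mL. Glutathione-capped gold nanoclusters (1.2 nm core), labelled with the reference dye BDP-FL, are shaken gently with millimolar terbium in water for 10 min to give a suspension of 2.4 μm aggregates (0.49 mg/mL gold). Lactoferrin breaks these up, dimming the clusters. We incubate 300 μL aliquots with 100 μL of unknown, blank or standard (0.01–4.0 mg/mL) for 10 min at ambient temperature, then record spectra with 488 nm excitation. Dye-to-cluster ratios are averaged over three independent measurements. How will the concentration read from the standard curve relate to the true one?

I'll follow the lactoferrin from the stock tube. A 100 μL portion holds about 100 μg and goes straight into the probe, giving 0.25 mg/mL, or roughly 3 μM. Nothing is filtered, washed or discarded. Some protein will stick to tips and walls, but at roughly a few tenths of a microgram per square centimetre, that costs about a percent. It could matter for the lowest standard, but hardly at 1 mg/mL.

Once mixed, the protein can stay dissolved, bind terbium or coat the aggregates. Its two metal sites could take up only a small fraction of millimolar terbium, so I suspect surface interactions contribute to the breakup, and ten minutes may not reach equilibrium. But I don't need complete reaction or a particular mechanism. I need the unknown to behave like a standard of the same concentration, and both are purified lactoferrin given the same probe and time. A very different iron loading or a chelating buffer could break that equivalence, but nothing here suggests either.

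Next I follow the signal. Aggregates of 2.4 μm can settle, at roughly a millimetre or two in ten minutes, so some could leave the light path. The dye is attached to the clusters, however, so the ratio largely cancels changes in how much material is illuminated. Any remaining preference for dispersed clusters also affects the standards and becomes part of the curve. Mixing each tube the same way before reading is enough.

I therefore expect the concentration read from the curve to match the true one within ordinary assay error, giving about 1 mg/mL if the stock is as labelled. That lies well inside the calibrated range. The standards undergo the same fourfold dilution, so I read the stock concentration directly, with no further multiplication.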